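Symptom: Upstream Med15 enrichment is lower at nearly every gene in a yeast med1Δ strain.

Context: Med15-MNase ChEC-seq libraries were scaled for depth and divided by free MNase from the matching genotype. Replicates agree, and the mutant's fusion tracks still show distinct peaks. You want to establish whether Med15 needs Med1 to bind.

Possible cause: The mutation may have boosted free-MNase production or cutting, enlarging your denominator in a way that depth scaling leaves behind.

Remedy: Examine both proteins by western and compare the scaled control tracks. If the genotypes differ, rescore each library as log2(upstream/end), using the 500 bp preceding each transcription start and the 500 bp centered on that gene's transcription end. Open, unbound ends register the sample's own background digestion. Subtract wild-type scores from mutant scores. Keep free MNase as a separately scored negative control, and distrust any loss that it mirrors.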